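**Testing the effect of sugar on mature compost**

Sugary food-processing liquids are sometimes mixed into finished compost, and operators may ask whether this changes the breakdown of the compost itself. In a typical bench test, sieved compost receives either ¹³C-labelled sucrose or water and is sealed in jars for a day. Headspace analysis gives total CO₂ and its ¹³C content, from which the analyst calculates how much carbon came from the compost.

Reading a drop in compost-derived CO₂ as slower breakdown can get the direction wrong. Microbes may burn the sucrose while digesting compost for nitrogen, so native respiration falls even as ammonium production multiplies. Because they also consume ammonium, its net change will not reveal this.

Pair the gas measurements with ¹⁵N pool dilution. Prepare matching sucrose and water jars at equal moisture, and mix in ¹⁵NH₄Cl (99 atom%, about 3 mg N per kg). Extract separate sets at 0, 4 and 24 hours, shaking 10 g with 50 mL of 1 M KCl for an hour. Filter, diffuse onto acid traps with MgO for about three days, and measure ammonium-N per unit mass (M) and its ¹⁵N atom% excess (E). Over time t:

Gross mineralisation = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

Subtract the control from each flux. Matching signs support a change in breakdown, whereas falling respiration with rising mineralisation should be reported as decoupling.

The evidence is limited and comes from forest soil. Nitrogen-rich compost may respond weakly, so pilot both assays on your material.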